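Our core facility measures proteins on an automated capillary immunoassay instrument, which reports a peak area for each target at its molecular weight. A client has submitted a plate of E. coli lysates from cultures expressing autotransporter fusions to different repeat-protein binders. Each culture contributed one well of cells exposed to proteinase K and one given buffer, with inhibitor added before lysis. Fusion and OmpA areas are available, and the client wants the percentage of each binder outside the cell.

Add an assay for a soluble periplasmic protein, such as SurA, to every pair of lysates. A peak area records how much protein survived, regardless of where the rest was cut.

To see why this matters, write the buffer-well fusion area as E + I, its external and internal parts. Protease ideally removes all of E. If the fusion has compromised the envelope, only a fraction r of I survives. The treated-to-buffer ratio is therefore F = rI/(E + I), and the external share is 1 − F/r.

Taking r from OmpA usually sets it near one, because OmpA can persist even when almost half the soluble periplasmic protein is gone. A wholly internal binder could then appear half exposed. Use the SurA ratio S from the same culture instead, giving 1 − F/S.

Equating r with S is an unvalidated assumption, however precise the instrument. Report a rough percentage only if F is below S beyond replicate scatter and S is not low. Have the client check positives by staining unpermeabilized cells against displayed and periplasmic controls.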